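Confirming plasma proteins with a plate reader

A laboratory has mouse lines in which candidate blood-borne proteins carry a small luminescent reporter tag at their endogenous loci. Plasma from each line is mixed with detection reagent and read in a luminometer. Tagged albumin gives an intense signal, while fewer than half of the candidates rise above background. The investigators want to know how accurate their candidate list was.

A confirmation rate reflects both the quality of the list and the sensitivity of the assay. Tags can impair secretion or be removed during processing, and scarce proteins can disappear into background. Albumin is too abundant to represent these losses, whose size must be measured for each assay.

The essential step is to test at least five proven plasma proteins bearing the same endogenous tag and covering the candidates' range of concentration, size and processing. Treat all samples alike. Require a reproducible signal above both untagged plasma and an intracellular reporter control for leakage, and retain every proven protein in the tally, including those that fail.

Divide the number of proven proteins detected by the number tested to obtain sensitivity, and give its 95% Wilson interval, which will be wide for a small panel. Multiply sensitivity by the number of candidates to find the yield expected from an entirely correct list. At a sensitivity of one half, twelve true candidates would give about six signals.

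A much lower yield points to false candidates or an easier panel. Individual negatives remain inconclusive even when their transcripts are plentiful, and important ones deserve an independent assay.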